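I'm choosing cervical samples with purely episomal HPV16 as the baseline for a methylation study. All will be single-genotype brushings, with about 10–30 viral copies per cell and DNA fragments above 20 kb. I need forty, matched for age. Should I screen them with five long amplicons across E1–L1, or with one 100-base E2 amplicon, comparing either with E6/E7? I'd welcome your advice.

Most people would fear that long products won't amplify from clinical DNA, but your fragments are amply long.

I'd think harder about admitting samples because a single probe found nothing wrong. A detector tied to one local feature overlooks every variant that differs elsewhere. Fly geneticists meet this in hybrid ovaries, where an antibody recognises only one parent species' version of a germ cell protein, and cells making the other version are scored as missing.

Your overlooked variants would be integrants that broke outside the E2 target. Expect that assay to pass a substantial share of integrated samples, whose methylation you would then attribute to episomes.

Use the five amplicons, because a ratio falls only when a break or deletion interrupts what you amplify. Make them 1–2 kb, covering E1, E2, E4/E5, L2 and L1 with minimal gaps, and match the reference's length. Give each a standard curve. Accept a sample only if its lowest ratio exceeds 0.9, after checking that intact controls do. Label it "presumed episomal", since full-length tandem integrants can still pass.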